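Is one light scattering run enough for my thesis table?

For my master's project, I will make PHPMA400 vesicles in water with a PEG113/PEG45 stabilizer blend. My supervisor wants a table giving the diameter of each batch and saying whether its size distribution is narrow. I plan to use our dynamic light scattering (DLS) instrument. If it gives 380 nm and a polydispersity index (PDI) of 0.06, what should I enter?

Best answer: Enter both numbers, but leave the width column open for now. In these dispersions, a mixture of spheres and vesicles can give the same PDI below 0.1 as uniform vesicles. Judging by eye from micrographs, low-PDI vesicles can also span a broad size range.

Screen by DLS at 0.1% w/w in deionized water, then examine several fields of each batch by transmission electron microscopy (TEM). Give this step priority, because it reveals mixed shapes directly. Any batch containing both spheres and vesicles goes in the table as a mixture.

For the others, collect small-angle X-ray scattering (SAXS) data, starting at 1.0% w/w. You may need a synchrotron. Look for multiple fringes, which accompany narrow distributions, and fit a vesicle model. Divide the standard deviation of the mid-membrane radius by its mean and multiply by 100. About 15% is relatively narrow, whereas about 30% is broad.

Add columns for morphology and radius spread, and write "relatively narrow" beside the vesicle-only batches that come out near 15% or lower.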